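An opening in a young pig's skull is meant to let researchers revisit a patch of labelled brain. Over months, however, the skull remodels and the brain tilts, so sites near the outer edge end up under bone and the labelling seems to have failed. Whenever the observable part changes between visits, we risk reporting that the subject itself has changed.

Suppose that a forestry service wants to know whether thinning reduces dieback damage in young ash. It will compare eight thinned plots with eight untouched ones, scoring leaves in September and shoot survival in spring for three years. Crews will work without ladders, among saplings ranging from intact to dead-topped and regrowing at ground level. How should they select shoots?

Here too, what is on view can change, and an average leans toward whatever becomes easier to see. The crew's reach is the opening in the skull. Ordinary branches drop out of it as they die, while sprouts from the tree's base move in. If these fare well, the treatment that leaves more ruined crowns could be declared the better one. And whereas a surgeon can widen the hole to recover a hidden site, a forester cannot recover a shoot that was never scored, so selection must be settled beforehand.

Surprisingly, very vigorous ash shoots can have much less leaf damage and spring mortality than ordinary ones, despite growing on the sickest trees. The evidence is modest, and no one knows why. Crews should therefore tag the terminal shoots of two reachable branches per sapling, noting origin, leaf count and crown dieback. They should replace dead shoots with ordinary branch shoots, compare treatments within that class, and report any shoots with more than 20 leaves separately.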